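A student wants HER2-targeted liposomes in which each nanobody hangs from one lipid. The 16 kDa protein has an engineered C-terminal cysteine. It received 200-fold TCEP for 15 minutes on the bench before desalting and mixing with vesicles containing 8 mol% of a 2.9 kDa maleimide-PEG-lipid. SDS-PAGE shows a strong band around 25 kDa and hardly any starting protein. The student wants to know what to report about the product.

Reporting complete, site-specific coupling would mistake a probable three-anchor product for the intended one, and blaming the large shift on odd PEG migration would bury the clue.

Start from the cysteines. The protein has one at its terminus and two in an internal disulfide, which this much TCEP can apparently open. Densely packed maleimides can then trap each thiol, adding 2.9 kDa apiece. The possible products thus weigh 18.9, 21.8 and 24.7 kDa, whereas a protein dimer would weigh 32. Working backward, attachments equal shift divided by lipid mass: (25 − 16) / 2.9, or about three.

This explanation predicts that gentler treatment will move protein toward 19 kDa. Test it by reducing for 5 minutes at room temperature or 15 on ice, desalting promptly, and replacing half the maleimide-lipid with methoxy-PEG-lipid. Vary reduction and lipid separately as well as together. Run quenched, undialyzed samples, and select the condition with mostly 19 kDa conjugate and little free protein.

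The count remains provisional without mass spectrometry, and only a cell assay will show whether binding changed.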